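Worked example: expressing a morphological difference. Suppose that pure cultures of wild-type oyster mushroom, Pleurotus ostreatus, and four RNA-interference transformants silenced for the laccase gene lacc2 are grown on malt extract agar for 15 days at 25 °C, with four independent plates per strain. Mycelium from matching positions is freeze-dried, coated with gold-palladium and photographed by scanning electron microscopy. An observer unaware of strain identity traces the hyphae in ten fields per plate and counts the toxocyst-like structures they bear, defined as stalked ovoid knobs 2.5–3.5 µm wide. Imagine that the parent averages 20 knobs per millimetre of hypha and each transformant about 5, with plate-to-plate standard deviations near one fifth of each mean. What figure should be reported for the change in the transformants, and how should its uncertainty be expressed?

Counting knobs per millimetre of traced hypha corrects for how much mycelium lies in each field. Fields on one plate are subsamples, so they are averaged, leaving four independent values per strain. A contaminant's spores could look ovoid, but these are pure cultures, the knobs are attached by stalks to the traced hyphae, and Pleurotus normally makes such structures, so the counts can be attributed to the fungus.

The ratio of transformant to parent is 5/20, or 0.25. With a standard deviation of 20% and four plates, each mean has a relative standard error of 10%. Combining the two in quadrature gives about 0.14 for the natural logarithm of the ratio. Using t = 2.45 for six degrees of freedom, the 95% limits lie a factor of about 1.41 either side, from 0.18 to 0.35.

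For each transformant, report about 75% fewer toxocyst-like structures per millimetre of hypha than in the parent (5 versus 20; approximate 95% confidence interval for the reduction, 65–82%; four plates per strain).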